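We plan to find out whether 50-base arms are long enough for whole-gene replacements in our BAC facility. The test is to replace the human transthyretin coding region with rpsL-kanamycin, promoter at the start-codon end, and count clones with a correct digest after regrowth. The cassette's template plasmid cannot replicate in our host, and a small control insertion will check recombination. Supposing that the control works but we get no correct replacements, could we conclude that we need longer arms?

Best answer: Most people would first suspect a background of carried-over template swamping the real clones, but yours cannot replicate in that host.

The harder problem is that you are measuring whether something gets made by counting what can be grown afterwards. That count depends on both formation and survival, and a seemingly incidental choice, such as which way a marker faces, can remove the survivors. A control at another site shows that the machinery works, but says nothing about the stability of your test product.

Your cassette would run in the same direction as transthyretin. At that locus, this orientation gives no stable intermediate, while the opposite one yields stable clones. Nobody knows why. So a zero is what you should expect even with adequate arms, and you could end up lengthening them for every project without need.

Run the test with the cassette reversed. Join the upstream arm to the reverse complement of the cassette's last 24 bases, and the reverse complement of the downstream arm to its first 24. Screen both junctions with primers paired for that layout, and confirm digests after retransformation and regrowth. The evidence for reversal comes from this one locus, so when you extend the test to other genes, build both orientations before blaming any failure on arm length.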